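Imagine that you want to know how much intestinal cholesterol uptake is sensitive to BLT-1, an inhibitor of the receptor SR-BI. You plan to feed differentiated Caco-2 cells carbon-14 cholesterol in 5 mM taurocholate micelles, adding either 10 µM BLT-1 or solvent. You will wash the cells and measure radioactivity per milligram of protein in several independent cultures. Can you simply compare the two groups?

Yes, compare them as planned. The time to worry is when a fluorescent analogue stands in for cholesterol. In Caco-2 cells given these micelles, BLT-1 more than halves entry of 21-methylpyrenyl-cholesterol, yet 22-NBD-cholesterol registers no change. Laboratories also differ over what lowers NBD uptake, so its users must check it in their own cells.

But look at your tracer. Carbon-14 cholesterol has no dye attached, so you are following the very molecule you care about. Divide treated uptake by control uptake, subtract from one, and report that fraction with its confidence interval.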